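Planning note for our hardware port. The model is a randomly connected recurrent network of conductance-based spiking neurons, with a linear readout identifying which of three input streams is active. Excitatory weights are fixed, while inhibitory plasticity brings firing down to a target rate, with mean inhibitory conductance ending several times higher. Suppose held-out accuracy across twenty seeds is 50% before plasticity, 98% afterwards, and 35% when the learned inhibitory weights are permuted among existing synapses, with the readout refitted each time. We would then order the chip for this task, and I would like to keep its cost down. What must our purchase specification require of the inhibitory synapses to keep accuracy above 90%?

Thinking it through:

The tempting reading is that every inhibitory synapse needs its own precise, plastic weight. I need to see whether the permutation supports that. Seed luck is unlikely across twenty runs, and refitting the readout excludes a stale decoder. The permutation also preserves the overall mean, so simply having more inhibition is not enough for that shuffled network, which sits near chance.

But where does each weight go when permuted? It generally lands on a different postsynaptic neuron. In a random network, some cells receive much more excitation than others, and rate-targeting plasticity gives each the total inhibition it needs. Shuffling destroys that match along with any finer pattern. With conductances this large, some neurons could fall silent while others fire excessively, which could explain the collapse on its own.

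Would a network that never learned those uneven weights need any such matching? The permutation cannot say. It falls below the untrained 50%, which suggests damage of its own. Meanwhile, plasticity also raised mean inhibition severalfold, and that alone might recover nearly all the gain. This is only a guess so far, but ignoring it risks paying for programmable synapses that we never need.

Before ordering, I would take the original random weights and multiply every inhibitory one by the trained mean conductance divided by the initial mean. Since excitation is fixed, this matches the trained balance. Keep plasticity off, check that firing rates and irregularity resemble the trained network's, adjusting the common factor if necessary, and refit the readout across the twenty seeds.

If accuracy stays above 90% with the chip's resolution and mismatch included, specify fixed random inhibitory weights with one adjustable global gain. Only if it falls short despite comparable firing should we pay for loading learned weights.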